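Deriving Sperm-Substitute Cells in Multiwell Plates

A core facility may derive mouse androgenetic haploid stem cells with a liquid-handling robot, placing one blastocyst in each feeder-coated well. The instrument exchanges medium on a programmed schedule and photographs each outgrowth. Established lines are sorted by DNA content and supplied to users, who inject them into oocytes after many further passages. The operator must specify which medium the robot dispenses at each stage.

Program two media, each containing 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Dispense DMEM with 15% fetal bovine serum for the outgrowth and first one or two passages. Thereafter, dispense only serum-free N2B27, retaining the feeders. A single reservoir is simpler, but neither medium suits both stages. Outgrowths begun without serum fail to passage, whereas lines kept in serum gradually lose paternal methylation at the H19 and IG differentially methylated regions, and yield fewer pups. Photographs cannot reveal this loss, so confirm both regions by bisulfite sequencing.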